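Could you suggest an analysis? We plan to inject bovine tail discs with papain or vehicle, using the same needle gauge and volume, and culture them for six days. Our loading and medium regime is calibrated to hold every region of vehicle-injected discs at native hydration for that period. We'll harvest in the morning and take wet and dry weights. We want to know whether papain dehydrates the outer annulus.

Most people would ask about puncture damage, but both groups get the same injection, so it doesn't favour either.

I looked harder at your reliance on a reference that spends six days in the apparatus. Any movement in a reference gets credited to the treatment, with its sign reversed. In some laboratories, though not all, control outer annulus swells in culture, so papain-treated tissue seems dehydrated at a normal water content. An uncalibrated system needs checking against day 0 discs for that reason.

The error requires controls that leave their native level, and your regime is already known to keep them there. Drier than vehicle therefore means drier than native. Randomize within each tail, weigh about 50 mg of outer annulus immediately, and lyophilize to constant mass. Then compare the two groups directly, with animal in the model.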